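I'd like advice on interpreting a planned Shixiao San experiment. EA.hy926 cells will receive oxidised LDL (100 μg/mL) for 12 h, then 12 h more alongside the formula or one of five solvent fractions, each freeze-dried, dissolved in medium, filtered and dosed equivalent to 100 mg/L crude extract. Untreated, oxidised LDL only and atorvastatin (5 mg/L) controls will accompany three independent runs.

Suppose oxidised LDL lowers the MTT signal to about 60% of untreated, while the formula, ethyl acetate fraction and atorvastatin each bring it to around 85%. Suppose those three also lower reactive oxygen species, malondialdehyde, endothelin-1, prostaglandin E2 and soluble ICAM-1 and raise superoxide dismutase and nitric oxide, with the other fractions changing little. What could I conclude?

The first thing to ask is whether the preparations could simply be harming the cells, since fewer or sicker cells would release less endothelin-1, prostaglandin E2 and soluble ICAM-1. That explanation predicts an MTT signal at or below the oxidised LDL value, but yours rises from 60% to 85%. Superoxide dismutase and nitric oxide also rise, whereas cell loss would pull them down with everything else. Toxicity therefore doesn't account for this pattern.

Because the fractions are dosed at equal crude extract equivalents, their comparison shows where the formula's activity ends up. The ethyl acetate fraction reproduces it, the other four contribute little alone at that dose, and atorvastatin confirms that the model responds to treatment.

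Provided the differences hold across your three runs, you could conclude that Shixiao San partly protects EA.hy926 cells from oxidised LDL injury, recovering about 60% of the lost MTT signal while reducing oxidative and inflammatory markers and improving the balance of nitric oxide and endothelin-1. The ethyl acetate fraction is its main active fraction.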